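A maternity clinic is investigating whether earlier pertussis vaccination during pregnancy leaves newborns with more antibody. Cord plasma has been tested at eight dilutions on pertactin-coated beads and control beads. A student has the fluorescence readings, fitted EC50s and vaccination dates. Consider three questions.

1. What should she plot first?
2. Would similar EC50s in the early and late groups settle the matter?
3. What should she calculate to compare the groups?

Plasma samples can plateau at vastly different bead signals, and those heights can carry information about antibody level.

1. She should superimpose the infants' curves, without converting to percentages, to reveal their heights.
2. They would not. A curve fifty times lower can have exactly the same EC50, concealing a group difference.
3. Given widely unequal plateaus, she should compare areas under the control-subtracted curves, using one log-dilution window throughout. Because this approach has had little testing across platforms, she should also confirm that the areas track an independent quantitative pertactin assay.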